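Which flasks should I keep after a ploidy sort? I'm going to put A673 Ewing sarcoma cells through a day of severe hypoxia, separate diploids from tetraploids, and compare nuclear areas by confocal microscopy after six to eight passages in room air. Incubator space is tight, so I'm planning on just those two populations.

Keep never-hypoxic sorted diploids too, at matching passages, as your reference, and measure every population both after sorting and on the day of use. In SK-ES-1, another Ewing line, exposed diploids begin with normal nuclei and end up resembling their tetraploid siblings after 6–10 passages, whereas unexposed ones don't change. The reason is unresolved. Whether A673 follows suit needs checking, and your two flasks, imaged once, could hide enlargement in both. If your exposed diploids enlarge while the reference stays steady, check their DNA content and stop calling them a diploid control.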